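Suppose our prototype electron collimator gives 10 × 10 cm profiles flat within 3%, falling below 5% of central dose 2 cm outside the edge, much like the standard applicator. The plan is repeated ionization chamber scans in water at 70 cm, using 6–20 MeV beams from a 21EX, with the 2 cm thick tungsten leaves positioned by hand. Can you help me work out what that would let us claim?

I picture myself as a 20 MeV electron arriving at this collimator, since that is the hardest case for shielding. If I pass through the opening, I scatter a little in air, then more in water, helping to form the plateau and penumbra. If I hit a leaf, can I get through and add dose where it should be shielded? My range in tungsten is roughly 5 to 6 mm, so 2 cm stops me with plenty to spare.

As I slow down, though, I make bremsstrahlung photons, and some escape. I would roughly expect a few percent of central dose at 20 MeV and less at 6 MeV. To spoil the comparison, that background would need to lift the tail clearly above the applicator's. The chamber already counts those photons, along with any electrons slipping between leaves along the scan line, and the total is below 5% at 2 cm outside the edge. Leakage therefore isn't a hidden addition to these profiles.

I also wonder about hand positioning. An error of a millimetre or so would shift an edge by about that much, but would hardly affect central flatness or the tail 2 cm away.

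So I would claim that the prototype shapes a static 10 × 10 cm field at 6–20 MeV with flatness within 3% and dose below 5% at 2 cm outside the edge, comparable to the standard applicator, at the 70 cm setup and depths scanned. That is a sound demonstration of feasibility. Other field sizes, closed leaf-end junctions and motorised delivery would need their own measurements.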